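A measurement that responds to everything retained exaggerates any single component. X-ray scattering, for example, can measure the metal in peptide aggregates formed in excess salt. Calling it all peptide-bound can greatly inflate the binding ratio, probably because aggregates also accumulate salt, which subtracting a matched salt solution leaves behind.

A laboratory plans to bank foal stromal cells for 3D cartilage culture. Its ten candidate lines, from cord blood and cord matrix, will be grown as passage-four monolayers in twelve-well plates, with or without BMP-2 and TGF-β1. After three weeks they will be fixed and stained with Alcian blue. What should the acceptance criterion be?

Here too, something retained by a whole sample is to represent one compartment. Whatever the other compartments hold gets added in, unless the blank reproduces it. Dye is the metal, matrix is the peptide, and stained cells resemble the stored salt. As it happens, poor cartilage formers can turn just as blue as good ones through intracellular staining that uninduced wells lack. An intensity threshold would admit them to the bank.

Unlike the intermixed salt, this contribution can be seen under an ordinary microscope. Make location the first criterion, and accept only extracellular matrix. Stain at pH 1, code the wells, and use phase contrast beside brightfield to class fields as unstained, intracellular, extracellular or mixed. Leave dense clumps unresolved unless their edges show matrix. Accept a line for confirmation in 3D only when blue outside its cells consistently exceeds that in its uninduced wells.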